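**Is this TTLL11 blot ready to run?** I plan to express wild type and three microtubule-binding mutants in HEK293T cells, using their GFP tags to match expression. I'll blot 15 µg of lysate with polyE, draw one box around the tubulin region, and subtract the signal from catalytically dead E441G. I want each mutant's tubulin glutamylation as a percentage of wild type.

**Best answer**

Most people would ask about unequal expression, but your GFP matching covers that.

I'm more concerned that a box on a lysate blot defines its contents by migration alone. Different molecules can arrive together and be scored as one. On anion-exchange columns, for example, short chains extended with both sugars and charged units can emerge with their starting material, because the two additions have opposing effects.

PolyE sees glutamate chains on any protein, and in your cells TTLL11 also modifies an unidentified one between α- and β-tubulin. That band persists in binding mutants, so yours will look too active. Subtracting E441G won't help, since the extra signal requires active enzyme.

Change the readout before you start. Use a 10% gel with 74:1 acrylamide:bis, Tris at pH 9 and a tubulin-separating SDS such as Sigma L5750. Find both subunits with their own antibodies, because the first polyE band under α needn't be β. Draw three boxes, rerunning with less protein if they overlap. Divide β polyE by total tubulin, subtract the empty-vector value, and scale to wild type treated the same way. Report the middle band separately.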